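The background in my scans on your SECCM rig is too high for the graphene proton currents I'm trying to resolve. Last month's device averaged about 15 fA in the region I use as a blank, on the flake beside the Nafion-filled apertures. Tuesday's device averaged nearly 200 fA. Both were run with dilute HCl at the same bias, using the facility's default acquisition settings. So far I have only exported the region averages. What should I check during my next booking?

Before your booking, export the pixel maps and current traces for both devices. An average of 200 fA could be a raised floor, but it could also be a normal floor with 6% of the pixels at 3 pA. Plot both blanks on the same log scale and compare their medians.

If every pixel is high, look at the traces. Current still decaying at the end of the dwell suggests charging, so extend the dwell to 0.5 to 1 s and average only the settled part. Current that persists with the pipette retracted means amplifier offset or leakage. Check the zero, then clean and dry the holder and connectors. Oscillation suggests pickup, so check the cage and grounding. Compare the saved gain and filter settings too, in case the defaults changed.

If only a few pixels are high, Tuesday's blank may clip an active rim or include wrinkles connected to an aperture. Protons can cross the crystal at a wrinkle and travel beneath the fold, probably through trapped water. This can happen with monolayer hBN but is less certain for graphene. Look for narrow chains of active pixels with quiet ones between them, then check with a rotated scan and AFM that they follow ridges to an aperture, possibly one outside your map. For rims or wrinkles, choose a flat blank farther out, apply the same selection rule to both devices and report those features separately. Tuesday's data may then be perfectly usable.

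Broad active patches would point instead to Nafion that has crept under or over the flake, or to damaged nitride. Inspect the area optically and move to a clean aperture. If the patches are everywhere, remake the device with less Nafion.

At the instrument, spend the first half hour recording with the pipette retracted, then on bare nitride, on distant flat graphene and on your original blank, all at your usual bias and humidity. The first step that reads high locates the problem. Bring last month's device if you still have it, and measure it with the same pipette. If that now reads high too, try a fresh pipette, then take the traces to the facility staff.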